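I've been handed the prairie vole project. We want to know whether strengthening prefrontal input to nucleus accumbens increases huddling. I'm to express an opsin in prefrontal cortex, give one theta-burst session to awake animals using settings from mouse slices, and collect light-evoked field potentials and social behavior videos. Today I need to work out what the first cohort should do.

My first job is to find out whether the stimulation strengthens anything. Otherwise, unchanged huddling would tell me very little.

In awake mice, a session of orbitofrontal theta-burst or 5 Hz leaves striatal responses near control levels, and the explanation is unsettled. Yet two five-minute 60 Hz blocks, 14 minutes apart, strongly depress them, synaptically or otherwise. Terminal theta-burst with 100 Hz bursts also potentiates thalamus-to-cingulate responses in awake mice. With results differing across labs and pathways, I can't presume either outcome in voles.

I'll collect 30 minutes of test responses at 0.2 Hz, apply our protocol, and collect another 30. Control voles will spend the same time connected but get only test pulses. After averaging electrodes per vole, I'll put a confidence interval on the between-group difference in change.

A broad interval means more voles. A clear match means confirming that the response can move, perhaps with 60 Hz, though that is only a candidate here, and then varying dose, pattern or site. Cohort one goes to this pilot, and I'll book huddling tests once potentiation is clear and lasting.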